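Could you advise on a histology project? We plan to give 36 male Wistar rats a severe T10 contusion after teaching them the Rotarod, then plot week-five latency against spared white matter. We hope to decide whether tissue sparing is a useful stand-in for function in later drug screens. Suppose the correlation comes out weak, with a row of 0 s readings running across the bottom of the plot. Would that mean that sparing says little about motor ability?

You couldn't conclude that until you knew what the rats in that bottom row did. With this injury, a third to a half of trained animals can stop grasping the rod altogether. Their zeros would sit alongside those of rats that tried and fell.

If capable rats are declining the task, they will score zero however much tissue they have, which can obscure a real relationship. But they may instead have too little trunk and hindlimb support. Then their zeros are roughly correct, and erasing the row would remove your most impaired animals. Here is how I would set it up.

1. Before collecting anything, commit to a definition of an attempt (forepaws grasp the rod), a retry limit and the decision rule below.
2. Video each trial. Have someone who knows neither the histology nor any treatment assignment log the grasp separately from the time. Rats that try and drop straight off stay in at 0 s.
3. In each test week, collect BBB open-field scores, weights, pain signs and cage-lid grip, and compare non-graspers with rats that remain on the rod. Don't use spared tissue to decide who is excluded, since that is the relationship you are testing.
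4. Take a good retry, or a match on all four measures, as a sign that refusal is likely. The absence of a grasp doesn't establish it. If non-graspers bunch at low BBB scores or high weights, excluding them risks bias.
5. Give weekly non-attempt counts for each group, mark those rats with their own symbol, and calculate the correlation with and without their zeros. Say whether your verdict on sparing changes.

Should the checks indicate refusal, I would first try treating persistent non-attempts as missing. If they don't, judge your histological marker on the correlation that includes the zeros, and show the other beside it.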